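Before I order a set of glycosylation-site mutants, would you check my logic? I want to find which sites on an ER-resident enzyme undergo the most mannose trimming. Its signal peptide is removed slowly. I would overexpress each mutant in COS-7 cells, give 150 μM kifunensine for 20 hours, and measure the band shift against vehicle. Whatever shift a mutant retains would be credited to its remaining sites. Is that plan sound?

It is sound only if N-glycans account for the shift, so test the wild-type protein before ordering anything. A contribution from elsewhere could persist in every mutant and send you looking for a trimmed site that does not exist.

Mannose retention is still the likeliest explanation for your enzyme. But tagged human EDEM1, another slowly cleaved ER glycoprotein, can show a shift that outlasts N-glycan removal when overexpressed in a 293 line under prolonged, high-dose kifunensine. That makes it a possibility worth excluding in your COS-7 cells.

1. Prepare wild-type lysates after vehicle and drug treatment, using the dose and duration intended for the mutants.

2. Denature them and set up each with and without PNGase F, following the enzyme's instructions.

3. Resolve the four reactions together. The two digests should be neighbours and contain comparable amounts of your protein.

4. If the digests run at different heights, repeat with extra enzyme or extra time, so that you do not mistake incomplete digestion for a second change.

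5. If the difference holds, record that something besides N-glycan mannose contributes. Do not call it uncleaved precursor without direct evidence. Even for EDEM1 the cause is unresolved, and a modification untouched by PNGase F could also explain it. N-terminal mass spectrometry would be the first thing to try if you need to know whether the signal peptide remains.

Avoid simply subtracting a residual wild-type gap from all the mutants. With its cause unknown, you cannot assume that it stays constant when a site is removed.

If digestion closes the wild-type gap, order the mutants and include digested pairs for those on which your conclusion rests. If the gap survives complete digestion, do not assign sites from these shifts. Measure the glycans at each site by glycopeptide mass spectrometry instead.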